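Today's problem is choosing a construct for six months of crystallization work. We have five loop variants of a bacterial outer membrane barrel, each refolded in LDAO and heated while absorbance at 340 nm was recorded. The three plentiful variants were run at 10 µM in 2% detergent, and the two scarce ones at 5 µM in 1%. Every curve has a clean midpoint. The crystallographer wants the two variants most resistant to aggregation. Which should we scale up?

We cannot choose yet, because the ranking may reflect how the samples were mixed. Both recipes give about 8,600 detergent molecules per protein, but doubling both concentrations can itself raise the midpoint. The added detergent apparently protects more than the added protein harms, even when micelles already far outnumber barrels. Our plentiful variants may have had a head start.

So take one plentiful variant and make two series. In the first, hold LDAO at 1% and vary protein from 5 to 25 µM. In the second, hold the ratio and go from 2.5 µM in 0.5% to 20 µM in 4%. Check folding and oligomers, heat the samples, and plot midpoint against concentration. You need both plots, because the first may fall while the second climbs. That pattern rests on one barrel in one detergent, so let your own plots decide.

Now pick a low protein concentration with good folding, a complete transition and linear trends. Rescan all five variants at identical protein concentration, detergent concentration and heating rate, and give the crystallographer that ranking.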